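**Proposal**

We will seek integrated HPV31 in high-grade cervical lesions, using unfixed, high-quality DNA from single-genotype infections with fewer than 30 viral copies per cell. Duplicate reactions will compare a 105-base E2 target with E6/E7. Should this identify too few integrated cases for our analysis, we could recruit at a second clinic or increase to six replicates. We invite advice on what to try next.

**Review**

Both fallbacks retain a single recognition site for something that takes many forms. Whatever that site cannot register will stay invisible on repetition. In hybrid fruit flies, for example, an antibody to one parent species' germ cell marker misses young cells displaying only the other's, and staining more ovaries merely reproduces the apparent loss.

Here the unseen cases are genomes opened outside your 105 bases. They give normal ratios, so you would discard usable cases and might conclude that HPV31 integrates less often than it does.

I would first retest the negatives, because the ratio reveals only breaks and deletions that interrupt an amplicon. A few more short sites would still leave most of the sequence unwatched. Design five HPV31-specific amplicons of 1–2 kb across E1, E2, E4/E5, L2 and L1, with a comparably long reference. Extend the elongation step and verify efficiencies. Score the lowest ratio, since averaging dilutes a single break, and provisionally count 0.9 or less as integration, provided that intact controls stay above it.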